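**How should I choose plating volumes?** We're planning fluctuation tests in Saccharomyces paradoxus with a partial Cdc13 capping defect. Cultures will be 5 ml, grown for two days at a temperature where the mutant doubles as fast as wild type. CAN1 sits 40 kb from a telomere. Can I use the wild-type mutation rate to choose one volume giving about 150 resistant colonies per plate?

**Best answer**

Borrowing that rate treats similarity in a bulk property as similarity in all the cells. A bulk reading can hardly budge while one fraction changes profoundly. Neuropathologists meet this when an antibody detects both the finished and unfinished forms of an enzyme: staining looks normal even though the finished form is depleted.

Doubling time could likewise conceal cells whose chromosome ends have become single-stranded. Because that DNA is hypermutable, they could give you several times the expected colonies. Crowded plates would then be undercounted, lowering your estimate, or be unreadable altogether.

In S. cerevisiae, good growth is no assurance that resection stays near the telomere. It can extend past 70 kb in a subset of cells, with mutation up about sevenfold near 30 kb, fourfold at 50 kb and unchanged by about 90 kb. I would suspect something similar in your species, but you need to calibrate it.

Run a pilot with your calculated volume, one fifth of it and one tenth. Include a strain with CAN1 well beyond 90 kb to test whether any excess depends on position. Then choose each strain's volume and run at least twelve cultures apiece.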